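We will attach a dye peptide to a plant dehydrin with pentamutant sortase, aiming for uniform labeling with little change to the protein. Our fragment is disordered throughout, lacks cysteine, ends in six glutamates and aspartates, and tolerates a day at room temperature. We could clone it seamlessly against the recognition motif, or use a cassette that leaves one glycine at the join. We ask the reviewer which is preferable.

The usual objection, that a fold might bury the motif, does not apply to a fragment that is disordered throughout.

My concern is that seamless cloning lets the protein dictate what borders the enzyme's recognition site. An enzyme encounters those bordering residues too, and unfavorable ones can make a fully exposed site a poor substrate. Here they would be six acidic residues, which may hinder the motif's leucine from entering sortase's hydrophobic pocket. You could end up with a partly labeled preparation and blame the dye.

I recommend the cassette. With heptamutant sortase, an acidic run directly before the motif can leave ligation slow and incomplete even in a disordered tail, and one intervening glycine is enough for over 90% conversion in four hours. The evidence is narrow, so for your protein and enzyme variant this is a suspicion to test.

Keep the customary glycine after the motif as well. Pilot the reaction at room temperature with the dye peptide at its intended concentration, taking intact mass spectra every 30 minutes for four hours. Running the seamless version alongside would settle whether the spacer matters here.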